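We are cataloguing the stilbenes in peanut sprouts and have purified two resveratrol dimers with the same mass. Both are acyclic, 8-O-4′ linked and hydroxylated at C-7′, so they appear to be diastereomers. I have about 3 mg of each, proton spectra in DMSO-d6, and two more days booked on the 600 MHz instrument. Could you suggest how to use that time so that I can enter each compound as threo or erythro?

Spend most of it on carbon spectra. The familiar neolignan rule, with an H-7′/H-8′ coupling of 7–9 Hz for threo and 3–4 Hz for erythro, comes mainly from chloroform. In DMSO-d6, expect both of your isomers to give a little over 6 Hz, so erythro can easily pass for threo. ROE correlations will not separate them either. Rotation about the C-7′–C-8′ bond probably averages the coupling, although that is unproven.

1. Record both carbon spectra in DMSO-d6 with matching temperature, concentration and referencing. You must be able to resolve a few tenths of a ppm.

2. Identify C-7′ and C-8′ by HSQC and HMBC. In alcohols like yours, look for C-7′ near 76 ppm and C-8′ near 83–84 ppm. Their order reverses in 7′-ethers, so do not label peaks by position alone.

3. Subtract one isomer's shifts from the other's. Provisionally call the compound with both carbons further downfield threo. The gap is typically 0.5–1 ppm, and it is your main evidence.

4. Recover both samples, remove the DMSO and record proton spectra in acetone-d6. Here the couplings should separate, to about 7 Hz for threo and just under 6 Hz for erythro. Measure the H-8′ doublet, because the hydroxyl can split H-7′ by a further 5 Hz or so.

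5. Confirm that the larger acetone coupling belongs to the compound with the downfield carbons. If it does not, or if you lose one isomer before comparing them, mark the entry as tentative.

Consult published shifts only for the same solvent and C-7′ substituent. Acetone can move the erythro carbons beyond the threo positions in DMSO, which would reverse your answer.

Report the outcome as relative configuration only. These criteria rest on agreement with earlier NMR assignments rather than crystallography, and support for the acetone check is thin, so run a known pair alongside yours if you can obtain one.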